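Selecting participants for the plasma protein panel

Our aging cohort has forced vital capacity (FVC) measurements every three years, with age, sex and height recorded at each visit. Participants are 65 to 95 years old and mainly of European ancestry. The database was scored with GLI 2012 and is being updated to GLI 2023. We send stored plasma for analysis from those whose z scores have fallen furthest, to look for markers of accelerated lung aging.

A list drawn straight from the updated scores may include people whose apparent deterioration comes from the reference. Someone who tracks the 2012 curve drifts downward in GLI 2023 z score in later life. Complete these steps before thawing samples.

1. Plot both predictions over our ages and heights, by sex, and mark the crossings. The pooled model was fitted afresh, so the older curves do not bound it. At average height, its FVC exceeds even the 2012 European value after about 78 in women and 91 in men. Taller people cross sooner.

2. Convert every visit using new percent predicted = old percent predicted × old prediction / new prediction. Europeans gain points before the crossing and lose them afterward, so one cohort-wide correction cannot work. Recalculate z scores from each full reference.

3. Calculate relative annual decline as 100 × [P(age) − P(age + 1)] / P(age), where P is predicted volume. Across our ages, expect GLI 2023 to allow about a third less decline in women and a quarter less in men. The 2012 groups share one curve, so disagreement among their rates signals a coding error.

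4. Repeat the selection with GLI 2012 Other. It averages the four groups and keeps their age trajectory without requiring ancestry assignment. Mark anyone selected under only one reference. Respiratory societies recommend GLI 2023, so report both if conclusions differ.

5. If reference sample counts are available, divide each group's weight × count by the sum of those products within each age band. Trending shares warn of confounding. GLI 2023 used one weight per group and sex, leaving Europeans, who have the largest predicted volumes, dominant at the oldest ages. Its curve apparently absorbed that changing mix.

6. State the limits in the report. The weighting explanation has not been confirmed by refitting, and these differences have not been validated against clinical outcomes. Both references have few very old subjects, so neither is known to describe healthy aging better.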